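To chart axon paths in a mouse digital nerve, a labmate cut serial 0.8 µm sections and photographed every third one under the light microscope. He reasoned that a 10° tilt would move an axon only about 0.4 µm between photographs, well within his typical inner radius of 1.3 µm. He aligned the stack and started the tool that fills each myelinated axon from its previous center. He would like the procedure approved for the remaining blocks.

The arithmetic is correct, but it describes straight, perfectly aligned tubes. Real axons this narrow meander and change shape, which can use up that apparent margin. Tripling the interval more than triples the chance of losing an axon at each step, so he should anticipate close to half again as many manual fixes overall. I recommend photographing the missing sections and tracing them all. Support for that exact penalty is slim, but he can measure his own by totaling fixes for the same axons across one short segment at both intervals.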